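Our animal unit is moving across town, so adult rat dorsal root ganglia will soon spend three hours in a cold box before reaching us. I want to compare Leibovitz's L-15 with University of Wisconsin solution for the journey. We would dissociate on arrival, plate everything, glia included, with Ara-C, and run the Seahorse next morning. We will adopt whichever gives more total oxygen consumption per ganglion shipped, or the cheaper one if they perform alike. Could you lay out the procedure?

Plating everything suits this question. I would add wells with the neurons rinsed away if you meant to say that a solution protects neuronal respiration, or that it changes glial metabolism. Cell counts are misleading for those claims: neurons are only about a tenth of such a culture, yet little oxygen consumption remains once most are gone. Your criterion, though, is total consumption per ganglion shipped, which holds whichever cells are responsible.

1. Decide beforehand how large a difference would justify the more expensive solution, and plan the number of rats around it.

2. Collect the same spinal levels from both sides of each rat. Assign one side to each solution at random, and record the number of ganglia in each tube.

3. Send the coded tubes in the same box, with equal volumes, for the full three hours.

4. Dissociate the paired samples in parallel, using the same enzyme batch, digestion time and trituration.

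5. Resuspend in equal volumes and seed an equal fraction into each replicate well. Do not adjust to equal cell numbers, since that would hide losses in transit.

6. Distribute both conditions across the same plate, leave cell-free wells for background correction, and culture overnight with the same Ara-C concentration. Hydrate the sensor cartridge meanwhile.

7. In the morning, change gently into warm assay medium, equilibrate without added carbon dioxide, and record several baseline cycles. Check that the rates lie within the instrument's working range.

8. Average the background-corrected replicates. Divide by the fraction of the suspension seeded per well, then by the number of ganglia in that tube.

9. Calculate the difference between solutions for each rat, and obtain the mean and confidence interval across animals.

Go ahead with mixed wells only, report total respiration recovered per ganglion, and select your transport solution by the rule you set in step 1.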